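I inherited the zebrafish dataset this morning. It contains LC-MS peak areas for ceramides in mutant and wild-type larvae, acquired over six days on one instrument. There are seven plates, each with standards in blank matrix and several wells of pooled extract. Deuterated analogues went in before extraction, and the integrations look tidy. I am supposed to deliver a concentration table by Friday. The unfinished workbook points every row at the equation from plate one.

Six days is a long time to trust that equation. Even exact deuterated analogues don't guarantee steady ceramide area ratios, and any slope change would pass straight into my table. Averaging the seven curves wouldn't remove a time trend either.

I'll fit them individually, weighted 1/concentration, and match each injection by timestamp to its nearest acceptable curve. Then I'll subtract that curve's intercept from the area ratio and divide by its slope. I don't yet know whether anything drifted, so I'll plot slopes and pooled-extract results over time and compare the pool's CV both ways.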